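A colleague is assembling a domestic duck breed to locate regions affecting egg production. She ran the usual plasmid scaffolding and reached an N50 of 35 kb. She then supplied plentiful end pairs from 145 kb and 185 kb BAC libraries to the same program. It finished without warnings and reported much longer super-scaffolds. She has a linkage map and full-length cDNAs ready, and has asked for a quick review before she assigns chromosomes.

The BAC stage should be redone after an intermediate round of linking. Her inserts cover four or five scaffolds apiece, so adjacent scaffolds can end up in different chains running through the same region. Each chain treats the others' contents as gaps. The output looks impressively long while local order stays unresolved. Extra BAC ends or a fingerprint map are unlikely to repair this. Nor should she count on a global position solver, since insert sizes scatter by about a scaffold's length.

She should return to the 35 kb scaffolds, confirm that the plasmid libraries went in from shortest to longest, and require two supporting pieces of evidence for every join.

The essential addition is an independently produced assembly of a closely related, collinear duck breed. It can be highly fragmented, as its pieces will usually continue where hers stop. She should align it to her scaffolds, base the identity cutoff on divergence in single-copy regions, and use dynamic programming to chain reliable hits into unique anchors, tolerating short gaps at polymorphic repeats. Scaffolds anchored one after another on a single piece can then be joined. The other breed contributes order, orientation and estimated distances only, since its bases would contaminate the breed differences she wants to study. Without a suitable draft, she will need 40 kb fosmid end pairs for this stage.

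After that, she can add the 145 kb library, follow with the 185 kb library, and place the result on the map.

This strategy has a narrow evidence base in rice and can hide true rearrangements, so she should validate it in duck. Total span should be near a genome size calculated from her original scaffolds and unassembled reads, without borrowed gaps. Genetic and physical marker positions should agree when plotted, although conflicts seen in both independent assemblies implicate the map. Finally, she should tally cDNAs that align whole to mapped sequence and check that the leftovers are gene poor.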